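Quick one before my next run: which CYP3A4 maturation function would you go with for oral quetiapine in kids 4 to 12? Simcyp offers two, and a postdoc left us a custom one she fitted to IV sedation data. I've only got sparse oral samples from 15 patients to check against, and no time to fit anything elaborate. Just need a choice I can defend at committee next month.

I'd use the Upreti and Wahlstrom profile, with Salem as a sensitivity analysis. Upreti is published and derived from in vivo data. It allows activity above adult levels in younger children, whereas Salem is essentially at adult levels by four, so expect Upreti to give lower exposure, especially at your young end. Check the references in your version, as the profile labels can vary.

I'd skip the custom function. IV sedation data may carry the effects of critical illness and liver blood flow, and an unvalidated fit is harder to defend. It would only be attractive if independently verified in children like yours.

First confirm that your adult oral model works, with the right CYP3A4 fraction metabolised. Then run both profiles using your patients' ages, weights, doses and formulation (immediate or extended release), keeping intestinal ontogeny the same. Enter that curve explicitly, because v20 pairs Salem with a maturing gut and Upreti with a flat one (check your version). The right gut curve is uncertain and may matter little for quetiapine, so if your model's gut extraction is high, check how much AUC moves with maturing, flat and Upreti gut curves.

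Overlay the observations on the 5th to 95th percentiles and plot observed-to-predicted ratios against age. Fifteen sparsely sampled patients can reveal gross bias but probably can't pick a winner, so write down your choice and acceptance criterion beforehand, usually within twofold.

For committee, show whether the dosing conclusion holds under both profiles. If it doesn't, use Salem's higher exposure for the safety assessment and present the range.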